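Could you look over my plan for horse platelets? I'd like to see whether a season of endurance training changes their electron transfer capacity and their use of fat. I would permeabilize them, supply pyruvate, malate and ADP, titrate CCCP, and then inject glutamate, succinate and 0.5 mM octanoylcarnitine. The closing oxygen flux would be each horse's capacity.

Remove that last injection and read capacity after succinate, stating which substrates were present. Human platelets can respire more slowly when octanoylcarnitine follows the uncoupler, which would make a closing rate too low. Horses may or may not share this response, but avoiding it is cheap.

Measure fat use in a second chamber with no CCCP. Start with 1 mM ADP and 0.1 mM malate and take a reading. Follow with 0.5 mM octanoylcarnitine and 10 µM cytochrome c, read again, and use the increase as each horse's fatty acid oxidation rate.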